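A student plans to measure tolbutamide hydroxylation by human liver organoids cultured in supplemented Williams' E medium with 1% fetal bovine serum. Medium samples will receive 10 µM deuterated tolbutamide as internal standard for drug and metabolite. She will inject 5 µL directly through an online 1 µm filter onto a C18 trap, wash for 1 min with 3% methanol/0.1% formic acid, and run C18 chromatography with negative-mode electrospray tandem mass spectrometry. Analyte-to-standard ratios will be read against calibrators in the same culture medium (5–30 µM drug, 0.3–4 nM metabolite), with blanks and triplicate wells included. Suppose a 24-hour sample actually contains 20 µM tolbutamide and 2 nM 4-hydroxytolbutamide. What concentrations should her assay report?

The filter removes particles, the C18 trap retains the drug and metabolite, and the wash sends salts and other polar components to waste. The analytical column then separates the compounds, and the mass spectrometer distinguishes them by their mass transitions. Each peak area is divided by that of the deuterated standard and converted to concentration using that compound's own calibration curve.

Could serum proteins or supplements bias the result? Tolbutamide binds albumin, and medium components can suppress ionisation, but an error requires these effects to differ between samples and calibrators. Here both are in the same medium, so losses are already built into the curves. The 1% serum supplies only roughly 0.2–0.4 mg/mL albumin, and acidic washing over C18 favours release and capture of bound drug. Deuterated tolbutamide also tracks the parent's recovery and ionisation closely. It tracks the earlier-eluting metabolite less exactly, but the matched calibrators account for that difference, and a day of culture is unlikely to change the medium enough to matter after trapping and separation.

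Both concentrations lie within their calibrated ranges. The drug gives a concentration ratio of 2 to the standard and the metabolite a ratio of 0.0002, with the separate curves accounting for their different responses.

Her assay should report approximately 20 µM tolbutamide and 2 nM 4-hydroxytolbutamide, within ordinary analytical error.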